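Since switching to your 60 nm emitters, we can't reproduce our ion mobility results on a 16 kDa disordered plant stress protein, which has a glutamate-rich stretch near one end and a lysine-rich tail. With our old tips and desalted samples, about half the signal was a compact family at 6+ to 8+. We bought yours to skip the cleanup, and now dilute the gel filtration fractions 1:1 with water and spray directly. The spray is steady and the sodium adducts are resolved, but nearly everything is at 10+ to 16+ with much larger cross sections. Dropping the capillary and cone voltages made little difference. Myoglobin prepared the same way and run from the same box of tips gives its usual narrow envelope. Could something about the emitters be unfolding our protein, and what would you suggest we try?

The emitters could contribute, but my best bet is the salt you now leave in. If your gel filtration buffer contains 150 mM NaCl, you are spraying from about 75 mM. That can screen the attraction between the glutamate-rich stretch and the lysine-rich tail, opening the protein before it is sprayed and giving more highly charged, extended ions. Myoglobin's fold does not depend on such contacts, so it would look normal.

The second possibility is the glass. Very narrow tips expose more of the sample to a negatively charged wall, which can bind a lysine-rich tail and disturb a flexible protein while sparing myoglobin. Your voltage test makes source activation unlikely.

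I would try these in order, keeping protein concentration and instrument settings constant:

1. Desalt an aliquot exactly as you used to and spray it from both tip types. If the 6+ to 8+ family returns in both, the buffer is responsible. If it returns only in the old tips, the emitters are involved. If neither restores it, check the preparation against an earlier batch.
2. If it is the buffer, add NaCl to the desalted sample at 10, 25 and 75 mM, using the 60 nm tips. A progressive loss of compact ions, summed over all charge states, supports screening, especially if cross sections within a charge state barely change with the number of sodium adducts. Repeat with ammonium acetate, which also screens, to distinguish ionic strength from a sodium effect. If neither matters, check the pH and other buffer components.
3. To keep skipping cleanup, run the gel filtration in your old spray solution, provided recovery stays good. Alternatively, dilute concentrated fractions into it, aiming for 1 to 5 µM protein. Go well beyond tenfold if you can, since even 15 mM leftover NaCl may cost you compact signal. If you want the most compact ions, try about 20 mM ammonium acetate with no NaCl.
4. If it is the emitters, use a wider opening or a neutral inner coating, and the lowest stable spray voltage. Your old tips with a quick spin desalting remain the best fallback for matching earlier data.

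Keep the spectra you have. If salt is the cause, the extended form may better represent the protein at cellular ionic strength, and the transition is a useful result.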